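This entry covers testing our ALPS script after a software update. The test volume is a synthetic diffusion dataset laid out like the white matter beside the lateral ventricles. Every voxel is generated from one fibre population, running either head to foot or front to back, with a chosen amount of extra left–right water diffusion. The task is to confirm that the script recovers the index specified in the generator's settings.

Most people would start by drawing regions on the ordinary colour fractional anisotropy map, and for this volume they would be right.

1. Consider what the voxels contain. In real scans, hidden left–right fibres inflate the index without changing the colour, so we avoid voxels whose middle-to-smallest eigenvalue ratio, λ2/λ3, exceeds about 1.8. These voxels each have one fibre population, which rules out crossings.
2. Leave the map unmasked. A high ratio here reflects the extra diffusion we deliberately supplied, and excluding it would discard the signal under test.
3. Centre a 2 × 2 voxel region in the blue projection band and the green association band on each side. Central placement keeps each region within one band.
4. Run the script, which should divide the sum of the two Dxx values by the sum of projection Dyy and association Dzz.
5. Compare its answer with the specified index. If they differ by more than any simulated noise explains, inspect the axis order and gradient table, because errors there put the wrong diffusivities into the formula.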